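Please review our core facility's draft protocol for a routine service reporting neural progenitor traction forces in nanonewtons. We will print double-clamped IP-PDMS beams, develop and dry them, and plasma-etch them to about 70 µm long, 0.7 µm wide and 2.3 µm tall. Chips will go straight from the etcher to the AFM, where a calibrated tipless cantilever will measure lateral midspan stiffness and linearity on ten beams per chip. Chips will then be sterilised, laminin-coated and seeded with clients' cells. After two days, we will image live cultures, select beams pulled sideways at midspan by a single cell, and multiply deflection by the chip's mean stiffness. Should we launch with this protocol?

We are calculating force as stiffness times deflection, so we need the beam that the cell pulls to behave like the beam that the AFM pushed. Both loads are lateral and at midspan, which takes care of direction and position. The cantilever is calibrated, and the linearity measurement should reveal stiffening from stretching at larger deflections. Lateral bending stiffness goes as width cubed, so fabrication scatter matters, but ten beams per chip give us its size. Selecting single cells avoids combined pulls.

Now let's follow the chip between the two measurements. We calibrate it freshly etched, dry and presumably at room temperature. We use it after sterilisation, coating and two days in warm medium. Laminin itself is probably too thin and soft to add much stiffness. The polymer is a greater concern, because plasma treatment can leave a stiff, silica-like skin on silicones, and that surface changes with ageing and immersion. In a beam only 0.7 µm wide, the skin sits exactly where bending strain is greatest.

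We might hope that a silicone absorbs too little water to matter, but both ends are clamped, so tiny length changes alter the axial stress. The buckling strain is roughly 3.3 times the square of width over length. With a ratio of 0.01, we get only about 0.03%. Swelling, thermal expansion or relaxation of drying stress on that scale could therefore change lateral stiffness substantially. We cannot predict the net change, and averaging ten dry beams will not reveal it. Every reported force would inherit the error.

We should not launch as drafted, since the risk of systematically wrong nanonewton values is too high. We should move the AFM calibration into medium at 37 °C, using cell-free beams that have been through the same sterilisation, coating and two-day incubation, and convert deflections with that stiffness.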